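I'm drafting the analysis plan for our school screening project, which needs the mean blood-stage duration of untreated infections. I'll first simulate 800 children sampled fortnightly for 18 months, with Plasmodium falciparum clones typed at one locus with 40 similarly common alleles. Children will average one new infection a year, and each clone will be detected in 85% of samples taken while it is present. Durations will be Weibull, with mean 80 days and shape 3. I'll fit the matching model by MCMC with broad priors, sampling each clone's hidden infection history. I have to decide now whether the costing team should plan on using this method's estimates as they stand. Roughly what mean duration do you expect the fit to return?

Start with how much information the simulation contains. Following 800 children for 18 months at one infection a year gives about 1,200 new infections. A Weibull with mean 80 days and shape 3 has a standard deviation near 29 days, so a typical infection spans five or six visits.

Missed detections could shorten apparent infections or split them in two. At 85% detection, though, two given consecutive samples are both missed only about 2% of the time, and your model explicitly samples those hidden states. Negatives lying between positives also pin down detectability, leaving little room to trade it against duration.

Very short infections could escape altogether, but only about 0.4% last under a fortnight. Reinfection with the same allele could merge two episodes, yet with 40 similarly common alleles, the chance of that happening during an 80-day infection is roughly half a percent. Neither should move the mean appreciably.

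Some infections will overlap the start or end of follow-up. A matching model accounts for that censoring, and the window is nearly seven times the mean duration, so most episodes are seen whole. Broad priors should carry little weight against so much data, and with few overlapping clones and mostly unambiguous histories, I see no particular reason for poor mixing. Dividing 29 days by the square root of about a thousand informative episodes gives a standard error near one day.

I expect the fit to return about 80 days, very probably between 78 and 82, and I would tell the costing team to plan on using the estimates without correction. The one check I would make is that independently started chains agree before the number is passed on. I am highly confident of that forecast for your simulation, while its accuracy in the schools will depend on real infections being about as detectable and distinguishable as you have assumed.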